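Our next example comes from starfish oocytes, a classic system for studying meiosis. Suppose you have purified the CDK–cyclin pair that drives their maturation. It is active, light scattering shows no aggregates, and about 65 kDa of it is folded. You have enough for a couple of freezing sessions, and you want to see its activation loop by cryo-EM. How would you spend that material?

Spend it on getting different views. Your quality checks describe the protein in a tube. In a thin film, complexes of this family can line up, probably with one face against the air–water interface. You photograph the same view endlessly, and your map smears along it.

Could you just tilt? With a single view, thirty degrees buys you only half of Fourier space, through thicker ice. Detergent might help, but it often demands several times more protein.

So act on the first day you freeze. Keep the complex at 0.4 milligrams per millilitre and add 200 micromolar cryo-EM additive peptide, the lysine-rich one of 21 residues that resembles the start of cyclin B1. It can bring a badly oriented complex within reach of about 2.3 ångströms. It has not been widely tested, so freeze some protein without it as well.

Now comes the checkpoint. Take at least five hundred movies of each, refine them in three dimensions, and compare viewing angles and directional resolution. Start your main collection only when the views are well spread and the density has no streaks.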